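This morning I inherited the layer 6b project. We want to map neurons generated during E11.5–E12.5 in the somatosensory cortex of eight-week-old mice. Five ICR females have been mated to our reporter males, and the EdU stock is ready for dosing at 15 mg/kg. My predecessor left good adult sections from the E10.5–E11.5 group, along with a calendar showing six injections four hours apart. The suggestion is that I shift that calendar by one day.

I need living adults before I need gapless labeling. That calendar leaves a little over half the pups alive on the earlier day, but a day later I could lose nearly all of them to stillbirth or abandonment. I will give four intraperitoneal injections of 15 mg/kg, at noon on E11.5, 18:00, midnight and 06:00. Survival on this schedule is not well quantified, so I will follow pilot litters through nursing first. At birth I will check for roughly five times the labeled subplate density of a single-injection control.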